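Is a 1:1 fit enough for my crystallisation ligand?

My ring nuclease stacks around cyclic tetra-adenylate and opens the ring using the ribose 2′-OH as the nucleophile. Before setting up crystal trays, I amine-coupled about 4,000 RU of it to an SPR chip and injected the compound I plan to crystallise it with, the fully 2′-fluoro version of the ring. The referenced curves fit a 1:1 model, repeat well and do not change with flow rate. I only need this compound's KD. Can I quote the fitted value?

Yes, report KD = koff/kon from that fit, along with your coupling level and assay conditions. Heavy coupling causes trouble for such enzymes when neighbours assemble and cut the injected ligand, because escaping products make dissociation seem faster and binding weaker. That would call for lowering the density until the KD levelled off. Your compound, however, has fluorine in place of every 2′-OH, so it lacks the nucleophile needed for cutting. The ordinary analysis therefore applies. Just label the number as the affinity of the fluorinated compound.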